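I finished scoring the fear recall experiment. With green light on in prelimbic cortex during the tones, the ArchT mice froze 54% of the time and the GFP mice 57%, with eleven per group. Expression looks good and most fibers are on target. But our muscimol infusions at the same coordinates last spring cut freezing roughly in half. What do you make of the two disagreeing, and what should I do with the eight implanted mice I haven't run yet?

My best bet is that ArchT silenced too little of prelimbic cortex. Muscimol often spreads a millimeter or more, whereas green light acts mostly within about half a millimeter of the tip, and good expression doesn't prove suppression. In order, I'd consider:

- Weak or incomplete inhibition. Measure output through recovered implants, aiming for about 10 mW per side, continuous, and check that tips sit just above the expression.
- Timing. Muscimol covers the whole session, while tone-only light spares activity before and between tones. Start the light 10 s early and ramp it off to limit rebound.
- A broader muscimol effect. It may have reached neighboring cortex or increased movement, so recheck last spring's placements and pre-tone activity.

Don't run the eight on the same protocol, since they are unlikely to change a three-point difference. Use two ArchT mice to test suppression, ideally with an optrode, or more crudely with c-Fos after recall with one hemisphere lit. With the optrode, try about 1, 3 and 10 mW, since your null covers only one power and more light doesn't always give a larger effect. If suppression is weak, fix light delivery first. Then run the other six with the longer window, counterbalancing light-on and light-off tones within each mouse, and treat that as a pilot.

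If freezing survives verified silencing, repeat the infusion with a small volume of fluorescent muscimol under your current conditioning protocol to see whether the original effect really is prelimbic.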